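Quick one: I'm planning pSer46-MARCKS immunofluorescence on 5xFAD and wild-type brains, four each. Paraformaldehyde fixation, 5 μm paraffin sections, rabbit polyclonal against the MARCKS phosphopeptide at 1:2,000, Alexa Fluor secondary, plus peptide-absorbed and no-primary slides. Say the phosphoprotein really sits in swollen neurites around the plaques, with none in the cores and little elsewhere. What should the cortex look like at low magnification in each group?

The low-magnification picture follows from where plaques form and how a thin section cuts them. In 5xFAD cortex, deposits begin at around two months in the deep layers, especially layer V, and spread with age. Swollen neurites form an irregular shell around each core, so a 5 μm section through the middle gives a broken ring, while a glancing cut gives a cluster of puncta.

One concern is that the polyclonal could bind aggregated amyloid-beta and simply outline plaques. To change the picture, that binding would have to rival the specific signal at 1:2,000. Nothing here suggests such affinity in an antibody raised against an unrelated phosphopeptide. It would also tend to label cores and fibrillar deposits, which look different from rounded neuritic swellings. Loss of staining after peptide absorption would support specificity, although it cannot exclude cross-reaction through the same binding site.

Autofluorescence from dense cores and lipofuscin could also fill the centres or add specks, particularly in older mice and the green channel. It is usually modest beside good immunolabelling, and the no-primary slides will reveal it at matched exposure.

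The 5xFAD cortex should therefore show scattered bright, beaded rings or rosettes, roughly tens of micrometres across, with dark centres against dim neuropil. Smaller patches without a central hole will mark sections that miss the core. These foci should be densest in the deep layers, sparse in young animals and more numerous and widespread in older ones. Wild-type cortex should be fairly uniformly dim, without rings or plaque-like clusters, and the peptide-absorbed and no-primary slides should show only background in both groups.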